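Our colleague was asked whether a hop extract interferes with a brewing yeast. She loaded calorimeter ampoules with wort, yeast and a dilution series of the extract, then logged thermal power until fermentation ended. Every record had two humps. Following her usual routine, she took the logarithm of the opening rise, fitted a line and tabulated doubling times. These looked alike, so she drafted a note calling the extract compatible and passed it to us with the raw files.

The draft goes further than the analysis allows. Her doubling times say nothing about the second hump, whose metabolism may have a different sensitivity. Even within the first, a higher maximal rate can mask a poorer nutrient affinity. The existing files can address both possibilities.

First, she should integrate power P to obtain cumulative heat H and draw P against H. This removes lags and often lines up the transitions. She should cut each curve into consecutive phases by its peaks and shoulders, without resetting H or summing components, and omit transitions and late stress tails.

Each phase is then described by P = r0·H·(H0 − H)/(H0 − H + Hf), with maximal rate r0, extrapolated exhaustion heat H0 and half-saturation constant Hf. A substantial yeast pitch needs its heat equivalent added to the leading H.

To fit, she can take the summit (Hm, Pm) and scan s between 0.5 and 1, with H0 = Hm/s, r0 = (Pm/Hm)·s/(2s − 1) and Hf = Hm·(1 − s)²/[s(2s − 1)]. She should try neighboring summit coordinates too and keep the smallest residuals.

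Their standard deviation should be below about 1.5% of peak power, and the first phase's starting slope should match r0·H0/(H0 + Hf). Varying the fitted range and peak height will expose unstable estimates. Near s = 0.5, rate and affinity are inseparable, and phases peaking before H0/2 should remain unfitted.

The decisive step is comparing each hump with its untreated counterpart. She should calculate x = Hf,control/(Hf,control + Hf,dose) and y = x·r0,dose/r0,control, then plot the points in dose order from the control at (0.5, 0.5). A vertical drop means a lower maximal rate, a path toward the origin means lower affinity, and a sideways path means compensation. Any y above 0.5 indicates stimulation.

The revised note should give both coordinates for both humps, tie any IC50 to a phase and quantity, and claim no mechanism. Support for this toxicity analysis is thin, so she should confirm shifts in replicate fermentations.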